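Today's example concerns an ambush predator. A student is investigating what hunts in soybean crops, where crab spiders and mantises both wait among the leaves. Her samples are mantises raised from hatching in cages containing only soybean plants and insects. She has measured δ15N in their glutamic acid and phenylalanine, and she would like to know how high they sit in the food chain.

Before choosing an equation, ask who made each step in this chain. Had she sampled the crab spiders, we would need to be careful. Spiders seem to widen the gap between these two amino acids by only about 1.9‰, against the usual 7.6‰. Unless their step gets its own term, they come out about three quarters of a level too low. An animal that eats many spiders could inherit some of that shortfall.

But look at what was in the cages. Mantises are insects, and these ones had only insects to eat. There is no spider anywhere between leaf and sample, and sharing a hunting style is no reason to borrow a spider's constant.

So we proceed in the ordinary way. Soybean is a C3 plant, with a starting gap of about −8.4‰, which makes the trophic position:

TP = 1 + (δ15N_Glx − δ15N_Phe + 8.4) / 7.64

Suppose the gap is 7‰. That gives about 3.0, as expected for a predator of herbivores. She should report that value with its usual uncertainty.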